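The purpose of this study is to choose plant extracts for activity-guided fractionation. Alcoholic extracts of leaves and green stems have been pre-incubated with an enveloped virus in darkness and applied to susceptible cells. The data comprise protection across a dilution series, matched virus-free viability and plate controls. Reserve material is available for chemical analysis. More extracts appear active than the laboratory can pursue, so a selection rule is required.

Sorting extracts by protection is the natural first move, but it overrates those whose activity comes from pheophorbide A. This chlorophyll breakdown product occurs in most such extracts, and roughly one part per thousand can produce a strong hit despite dark incubation. Inspecting only abundant constituents would miss it, while excluding every extract containing it would sacrifice good candidates. Selection will therefore rest on the protection it cannot explain.

1. We will quantify pheophorbide A in every extract by HPLC at 650 nm against an authentic standard.

2. We will test the pure compound with the screen's virus, cells and lighting in three independent runs, using up to twenty concentrations clustered around the steep region. We will fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection, EC50 is the half-protective concentration and h is the slope.

3. For every dose, we will calculate c = dose × pigment mass fraction and excess = measured protection − P(c).

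4. Comparisons will use non-toxic doses within a dose-dependent response, preferably the lowest strongly protective one. Predictions approaching 100% will trigger further dilution, because saturation conceals other actives. Virus-free wells will be checked for toxicity and stimulated metabolism.

5. Extracts will qualify with over 80% protection and a significant positive excess, allowing for uncertainty in both measurement and prediction. Controls will set the noise estimate, provisionally ten percentage points. Where pigment is negligible, the comparison will be against zero plus noise.

6. Qualifiers will be ranked by excess, with ties going to the lower effective dose.

7. Leaders will be partitioned between ethyl acetate and water, then fractionated. We will repeat the comparison at each stage because the pigment concentrates unevenly. LC-MS features enriched in fractions with excess over inactive neighbors will identify candidates for testing in pure form.

Excess may reflect tannins, other chlorophyll derivatives or synergy, and this approach has not been shown to deliver new antivirals. Support is limited and varies between laboratories, so the analyst should check in step 2 that the pigment is active at the concentrations present. If it is inactive, the correction will add little.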